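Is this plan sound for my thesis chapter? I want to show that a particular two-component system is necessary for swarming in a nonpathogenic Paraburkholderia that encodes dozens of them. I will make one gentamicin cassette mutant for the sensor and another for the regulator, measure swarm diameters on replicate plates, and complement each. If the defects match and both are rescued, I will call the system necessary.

Your plan needs a double mutant. Each single can leave a partnerless protein, and complementation reverses that together with the lost function. In Burkholderia's BprRS system, either disruption impairs swarming but disrupting both does not, so check for that possibility in yours.

Test two independent doubles alongside the singles and parent before the plates fill. If the double matches the parent, with a confidence interval excluding your preset meaningful defect, call the system dispensable under those conditions. Call it necessary only if the double is defective and restoring both genes rescues it.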